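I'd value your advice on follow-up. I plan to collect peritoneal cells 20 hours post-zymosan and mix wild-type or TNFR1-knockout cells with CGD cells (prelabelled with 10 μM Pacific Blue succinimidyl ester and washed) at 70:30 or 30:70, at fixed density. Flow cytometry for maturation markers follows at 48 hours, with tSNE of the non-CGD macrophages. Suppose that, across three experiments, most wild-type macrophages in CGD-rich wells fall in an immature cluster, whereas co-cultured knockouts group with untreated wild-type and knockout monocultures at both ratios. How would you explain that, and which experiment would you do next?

The first thing I'd consider is whether the immature cells really are wild type. An amine-reactive label declines with protein turnover, so dim CGD cells could slip into your non-CGD gate, especially when they make up 70% of the well. But they would have to outnumber the true wild-type cells there, and they should contaminate the knockout gate just as much. The absence of that cluster among co-cultured knockouts makes this unlikely. It also argues against general dye toxicity or medium exhaustion.

Another possibility is that TNFR1 signalling kills mature wild-type macrophages, leaving immature survivors. Turning a small minority into a majority would require losing most of the mature cells. Macrophages usually tolerate TNFα when their NF-κB survival signalling is intact, so I think altered maturation is much likelier, and counting beads in the next run would reveal a loss that large.

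My explanation would be that CGD cells supply TNFα, which acts directly through TNFR1 on neighbouring macrophages to hold them immature, even when those neighbours have a working oxidase. CGD-rich wells supply more of it. The knockouts share that environment but cannot receive the signal, and their normal monoculture phenotype argues against their simply being more mature to begin with.

Next I would test the ligand, since the knockout identifies only the receptor, which also binds lymphotoxin-α. Repeat the CGD-rich co-culture with a TNFα-specific neutralizing antibody or isotype from plating. Alongside it, titrate recombinant TNFα onto wild-type and TNFR1-knockout monocultures, and measure TNFα in untreated supernatants. I expect neutralization to shift co-cultured wild-type cells towards the mature cluster, and added TNFα to hold back wild-type but not knockout cells. Read the labelled CGD cells too, because their rescue would show that the same signal sustains their own defect.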